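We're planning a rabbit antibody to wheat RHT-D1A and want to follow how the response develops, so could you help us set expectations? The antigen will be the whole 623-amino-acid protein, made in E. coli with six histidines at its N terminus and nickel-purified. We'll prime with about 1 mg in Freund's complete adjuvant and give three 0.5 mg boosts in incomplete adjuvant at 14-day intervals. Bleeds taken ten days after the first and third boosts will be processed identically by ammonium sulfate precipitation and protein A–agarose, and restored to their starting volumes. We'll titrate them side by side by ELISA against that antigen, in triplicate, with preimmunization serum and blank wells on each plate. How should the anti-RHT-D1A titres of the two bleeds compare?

Let's put the bleeds on a timeline. With priming on day 0, we boost on days 14, 28 and 42 and bleed on days 24 and 52. The first sample catches an early secondary response, already rich in IgG. The second follows two more rounds of expansion and affinity maturation, both of which raise an ELISA titre. Identical processing and restored volumes preserve that difference.

Could we be measuring antibodies to the histidine tag? It is on both the immunogen and the coating antigen, so they would count. But to distort our comparison they would need to make up much of the signal, and six weakly immunogenic residues are competing with 623 residues of foreign plant protein. Their share should be small. Antibodies to trace E. coli contaminants should likewise contribute little if the preparation is reasonably pure. An unrelated tagged protein purified the same way would offer a check.

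Could the response have peaked by day 24? These are generous doses in strong adjuvant, so the gap may be modest, but a complete plateau after only one boost is less likely than a continued rise.

We should therefore expect both bleeds to be clearly positive, with the third-boost bleed higher and preimmunization serum near background. As a rough estimate, the increase will be severalfold, perhaps two- to tenfold, depending on the rabbit. We should dilute far enough, to about one in a million, to compare endpoints, since both samples may saturate the assay at low dilutions.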